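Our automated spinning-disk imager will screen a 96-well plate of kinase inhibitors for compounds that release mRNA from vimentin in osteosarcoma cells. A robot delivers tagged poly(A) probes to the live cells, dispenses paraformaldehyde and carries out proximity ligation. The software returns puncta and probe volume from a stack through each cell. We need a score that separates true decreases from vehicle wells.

Screens usually keep paraformaldehyde if the staining looks good, but that test misses losses in ligation signal.

To see why, write the puncta count as N ≈ V × (e × c + b). Here V is probe volume, c is contacts per probe volume, e is detection efficiency and b is background. The natural score is N/V − b ≈ e × c, with b estimated from untagged-probe wells. Normalization removes probe loading but leaves e, so poor efficiency pushes vehicle wells toward background and obscures decreases. Immunofluorescence does not measure e.

The probes hybridize before fixation, so you can select the fixative that raises e for the protein. For vimentin, allow 15 minutes of recovery, then use methanol for 10 minutes and acetone for 2 minutes. Use acetone-resistant plates. Expect higher scores than with 1% paraformaldehyde, even in BRB80, and no detectable fall in V.

This has little validation across antibodies and lines. Before screening, score about 30 cells per fixative in each of two runs, check V, and verify that 6 mM acrylamide for 4 hours nearly eliminates the signal.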